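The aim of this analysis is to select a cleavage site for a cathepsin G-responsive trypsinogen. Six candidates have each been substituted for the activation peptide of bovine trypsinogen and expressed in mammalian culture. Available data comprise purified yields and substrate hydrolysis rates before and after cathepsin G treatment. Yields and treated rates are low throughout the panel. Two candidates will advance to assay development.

Ranking by activity per milligram is the usual first move, but every candidate lacks trypsinogen's acidic propeptide, whose absence can lower expression and cut activity severalfold even with a good site. We will therefore rebuild the panel as signal peptide, entire native propeptide, candidate site, and mature trypsin, with cleavage exposing the exact mature N-terminus. Selection will use these constructs. Because this benefit is unconfirmed for cathepsin G sites, both versions will be tested together, with yield and specific activity reported separately, before any candidate is rejected.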